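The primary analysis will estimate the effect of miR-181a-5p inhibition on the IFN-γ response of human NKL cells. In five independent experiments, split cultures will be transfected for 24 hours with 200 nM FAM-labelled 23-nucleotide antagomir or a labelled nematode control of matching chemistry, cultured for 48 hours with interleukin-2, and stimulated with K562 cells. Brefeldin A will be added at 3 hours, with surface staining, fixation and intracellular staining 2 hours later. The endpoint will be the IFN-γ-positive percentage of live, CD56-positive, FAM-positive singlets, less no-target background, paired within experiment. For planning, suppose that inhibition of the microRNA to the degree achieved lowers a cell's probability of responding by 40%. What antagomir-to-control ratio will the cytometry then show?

The expected antagomir-to-control ratio is about 0.60. The background-subtracted percentage of IFN-γ-positive cells estimates the probability of responding to K562, so a 40% reduction carries directly into the endpoint. For illustration, a net control response of 20% would fall to 12%.

Oligonucleotide uptake could itself affect responsiveness, and FAM-positive cells may differ from the culture as a whole. To move the ratio, however, these effects would have to differ between arms. Both arms receive the same label, chemistry and dose, come from the same culture and pass through the same gate, so uptake and selection should be alike. If together they lowered responses by a quarter, the example would become 15% and 9%, and the ratio would remain 0.60. Stimulation and brefeldin timing are likewise shared.

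The five paired ratios will be summarized as a geometric mean with a 95% confidence interval. A value near 0.60 will be read as a roughly 40% reduction in the probability that a transfected cell responds when miR-181a-5p is inhibited.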